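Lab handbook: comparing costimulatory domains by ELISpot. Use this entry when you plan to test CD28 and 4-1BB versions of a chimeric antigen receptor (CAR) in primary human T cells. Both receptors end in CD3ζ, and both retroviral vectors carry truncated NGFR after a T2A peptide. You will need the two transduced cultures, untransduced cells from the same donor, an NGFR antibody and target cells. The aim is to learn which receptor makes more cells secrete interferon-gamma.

The customary setup puts equal numbers of NGFR-positive cells in each well, but this equalizes transduction without showing that either culture contains its receptor. In retrovirally transduced primary human T cells, one peptide-binder CAR with a CD8 hinge is poorly expressed when linked to P2A-CD34, although more than half the cells stain for CD34. It works without that cassette, and its CD28-hinge counterpart works either way. How often this occurs with T2A-NGFR is not established, so check your constructs as follows.

1. **Use the exact vectors going into the ELISpot.** Neither an unmarked parent nor a working relative vouches for them.
2. **Stain for NGFR and choose cultures with similar positive fractions.** Otherwise a faint band could simply reflect fewer transduced cells.
3. **Lyse five million cells per condition, including untransduced cells.** That control shows which bands belong to the T cells themselves.
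4. **Run equal protein side by side on a western blot.** Probe with 0.2 µg/mL anti-CD3ζ, and use GAPDH to confirm loading. One antibody serves both CARs as long as they carry its epitope.
5. **Compare the bands above native CD3ζ.** The CARs run there because they are larger. A missing or much weaker band means that NGFR misreports expression for that construct. Record the result as total CAR, since a blot does not establish surface display.
6. **If one CAR is scarce, compare both designs without the cassette.** Few spots from cells with little receptor are no evidence against a costimulatory domain. Changing both vectors keeps the cassette from becoming a second variable. Confirm CAR protein in the new cultures before ranking them.
7. **If CAR per marked cell is comparable, normalize on NGFR.** The marker now represents both receptors fairly, so plate equal NGFR-positive numbers and run the ELISpot.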